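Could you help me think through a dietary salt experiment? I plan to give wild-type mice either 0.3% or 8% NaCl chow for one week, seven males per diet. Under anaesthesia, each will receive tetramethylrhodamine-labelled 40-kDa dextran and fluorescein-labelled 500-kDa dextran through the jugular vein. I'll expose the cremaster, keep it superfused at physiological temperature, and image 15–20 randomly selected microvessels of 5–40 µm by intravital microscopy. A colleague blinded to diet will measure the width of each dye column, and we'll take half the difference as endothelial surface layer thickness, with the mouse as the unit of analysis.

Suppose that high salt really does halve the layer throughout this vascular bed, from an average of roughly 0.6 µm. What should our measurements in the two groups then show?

I start from what each dye sees. The 40-kDa dextran enters the surface layer and approximately marks the anatomical lumen, while the 500-kDa dextran is largely excluded. A 0.6 µm layer on each wall therefore gives a width difference of 1.2 µm, and halving it gives 0.6 µm.

My first concern is optical, since 0.3 µm is near the resolution limit. However, I am locating edges in separate channels, which can be done more finely than resolving two adjacent objects. Blur and colour-dependent offsets could shift the absolute values, especially in larger vessels, but with similar diameters and a fixed edge criterion they should affect both diets similarly.

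I also wonder whether the smaller dextran could leak out and widen its column. To hide the effect, leakage would need to push each edge about 0.3 µm further out in salt-fed mice alone. With prompt imaging at matched times, I would expect mainly a faint background around a still distinct luminal edge.

So I expect roughly 0.6 µm on 0.3% NaCl and 0.3 µm on 8% NaCl, with the large dextran filling more of the lumen after high salt. Individual vessels will be noisy, but the mouse averages should show the thinning.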